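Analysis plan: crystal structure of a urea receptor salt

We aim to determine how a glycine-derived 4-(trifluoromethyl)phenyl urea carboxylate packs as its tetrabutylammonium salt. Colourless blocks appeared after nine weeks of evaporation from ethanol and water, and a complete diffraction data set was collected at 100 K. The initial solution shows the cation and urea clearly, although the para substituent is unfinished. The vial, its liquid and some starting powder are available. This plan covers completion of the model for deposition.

Data like these come from whichever species crystallises after weeks in solution, which may differ from the one dissolved. In a wet, basic salt solution, an aryl CF₃ para to NH can hydrolyse to COOH. Split, restrained fluorines can conceal that change while adding ten electrons, so we will identify the group before modelling disorder. Evidence for the conversion is sparse, and its rate and mechanism are unknown.

1. We will compare the mother liquor, washed crystals and starting powder separately by high-resolution negative electrospray mass spectrometry. Conversion lowers the mass by 23.998 Da. The washed crystals matter because their composition may differ from that of the liquor.

2. If material permits, we will check by fluorine NMR for loss of the signal near −60 ppm.

3. We will refine without the substituent's terminal atoms and inspect the difference map. Two peaks about 123° apart around a planar carbon indicate carboxyl. Three peaks at about 1.33 Å and 106° apart, or a ring of density, indicate CF₃. The bond to the aromatic ring is about 1.49 Å in both and cannot decide the matter.

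4. If the group is carboxyl, we will refine two unrestrained oxygens, expecting about 1.21 and 1.31 Å for an acid or 1.25 Å each for a carboxylate. We will place any proton using these lengths, the map and O···O contacts of 2.5–2.7 Å, then recount the cations and revise the formula.

5. We will use two restrained CF₃ orientations only if fluorine is supported, and a mixture only if the crystals contain both species.

Acceptance requires a flat difference map, sensible displacement parameters, balanced charge and a matching mass. Any converted product will be deposited as a different compound. We would then attempt faster growth from fresh material in dry solvent and recheck stored solutions of analogues.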